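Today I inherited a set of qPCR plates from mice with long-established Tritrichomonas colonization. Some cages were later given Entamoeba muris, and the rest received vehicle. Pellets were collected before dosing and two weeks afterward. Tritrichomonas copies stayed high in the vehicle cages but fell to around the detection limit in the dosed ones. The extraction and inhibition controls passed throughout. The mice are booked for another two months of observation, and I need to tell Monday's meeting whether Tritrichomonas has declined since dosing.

My first thought is whether pellets are good enough for this. They cause trouble when the fecal signal looks unchanged and someone concludes that the gut population is unchanged too. Cecal Tritrichomonas can fall without a matching fall in shedding, so a weaker tuft cell response may be blamed on immune suppression when there are simply fewer protists. In that situation I would want cecal contents from every mouse.

Here, though, the fecal signal has almost disappeared. I have no flat result that could be concealing a loss, and a decline this large is something feces show well. The vehicle cages and the assay controls also argue against a technical failure. I see no reason to sacrifice animals early.

I will convert the Cq values to copies using the standard curve, normalize to pellet mass, and plot each mouse before and after dosing beside the vehicle group. On Monday I will report a marked decline in Tritrichomonas, measured in feces. I will not call it clearance, and pellet sampling can continue as scheduled.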